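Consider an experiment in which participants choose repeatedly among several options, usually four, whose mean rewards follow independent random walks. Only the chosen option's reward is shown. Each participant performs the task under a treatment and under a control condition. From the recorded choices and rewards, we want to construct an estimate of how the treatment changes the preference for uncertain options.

Uncertainty here is produced by the participant's own choices: it falls when an option is sampled and grows during neglect. Any lingering urge to repeat therefore runs opposite to an exploration bonus.

Suppose each choice leaves an impression that shrinks by a factor of 1 − α per trial. With c_i indicating that option i was chosen, the impressions sum to

H_i(t) = α Σ_{k≥1} (1 − α)^(k−1) c_i(t − k).

Equivalently, start at zero and update H_i ← H_i + α(c_i − H_i). Adding this to the Kalman mean μ and an uncertainty measure U gives

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

A previous-choice bonus retains only k = 1. The discarded terms correlate negatively with U, pulling the estimate of φ downward. A treatment that shrinks them eases this bias, potentially hiding a true decline in φ. Because they depend on both ρ and α, fit hierarchical treatment shifts on ρ and logit α as well as β and φ. The practical size of the masking is unsettled, so compare estimates with α fixed at one.

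For U, provisionally count distinct alternatives sampled since i was last chosen. This can fit at least as well as Kalman uncertainty, but needs more than two options.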